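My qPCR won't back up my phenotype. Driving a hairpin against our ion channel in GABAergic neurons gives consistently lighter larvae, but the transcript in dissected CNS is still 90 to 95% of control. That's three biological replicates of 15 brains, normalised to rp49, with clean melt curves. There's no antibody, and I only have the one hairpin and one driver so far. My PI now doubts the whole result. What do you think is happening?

My best bet is dilution. If the channel is also expressed in other neurons or glia, their transcript masks your knockdown. If GABAergic cells supply 15% of the total, a 60% knockdown leaves 91% overall, which three replicates won't resolve. Alternatively, knockdown really is weak, or the weight change comes from an off-target or background effect. With one hairpin, your PI is right to want more evidence.

I'd work in this order:

1. Drive the hairpin with nSyb-Gal4 or Act5C-Gal4 and repeat the qPCR, collecting earlier if it's lethal. A clear drop shows that the hairpin works. Use primers outside the hairpin region, with a no-RT control and a second reference gene.
2. Weigh driver-only and hairpin-only controls alongside the knockdown, matching density, sex and stage, since delayed larvae are lighter too.
3. Order a second, non-overlapping hairpin and an independent GABAergic driver now. Reproducing the phenotype matters more than the qPCR. Before crediting GABA neurons, check both drivers against GABA and Ilp2 staining, since common lines overlap only partly with GABA, and VGAT-Gal4 can label the growth-regulating insulin-producing cells. If either labels those cells, try the hairpin with Ilp2-Gal4 too.
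4. Measure knockdown in the relevant cells, using HCR in situ with a GFP marker or qPCR on sorted cells.

If broad expression barely lowers the transcript, check that the hairpin and primers cover the same isoforms, then try UAS-Dicer-2. If a second effective hairpin gives normal weight, suspect an off-target effect and settle it with cell-specific CRISPR or an RNAi-resistant rescue.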